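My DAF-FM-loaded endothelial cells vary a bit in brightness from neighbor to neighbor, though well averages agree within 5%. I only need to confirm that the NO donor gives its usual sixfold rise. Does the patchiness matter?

No, modest patchiness is normal and won't affect that check. Neighboring cells differ in dye uptake, esterase activity and thickness, and those differences average out across a well. With wells agreeing within 5%, a sixfold rise will be unmistakable.

Go ahead with your usual loading and donor dose, using freshly prepared donor and about three wells each for donor and vehicle. Subtract the background from unloaded cells, then compare well averages or divide each well by its own baseline. If you're imaging, set the exposure on a donor-treated well so the brightest cells don't saturate and make the rise look smaller than it is.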